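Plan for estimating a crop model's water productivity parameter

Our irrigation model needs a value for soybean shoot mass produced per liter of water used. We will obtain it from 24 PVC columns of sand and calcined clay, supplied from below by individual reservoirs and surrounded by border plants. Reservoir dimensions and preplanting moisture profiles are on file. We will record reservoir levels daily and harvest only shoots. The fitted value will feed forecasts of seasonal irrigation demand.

The estimate must come from normally growing plants. A tight fit of mass against water use cannot show this, because the apparatus could impair every plant alike. Two conditions therefore govern which data enter the model.

First, all columns, including borders, must contain a polyethylene liner open at the base. Unlined PVC can restrict soybean size and rooting depth, whether or not roots are collected. Support for this is confined to one growing system, so spare lined and unlined replicates will be compared for both traits.

Second, our clay product must already have carried healthy soybean to maturity. Adequate wicking does not rule out necrotic leaves or premature death.

For qualifying columns, water use equals the fall in reservoir level multiplied by reservoir cross-sectional area. We will hold the water table constant, since each change makes about four days of readings unusable. The parameter is shoot dry mass divided by total water use. Before releasing it, we will inspect rooting depth in several columns and confirm that water loss is negligible after shoot removal.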